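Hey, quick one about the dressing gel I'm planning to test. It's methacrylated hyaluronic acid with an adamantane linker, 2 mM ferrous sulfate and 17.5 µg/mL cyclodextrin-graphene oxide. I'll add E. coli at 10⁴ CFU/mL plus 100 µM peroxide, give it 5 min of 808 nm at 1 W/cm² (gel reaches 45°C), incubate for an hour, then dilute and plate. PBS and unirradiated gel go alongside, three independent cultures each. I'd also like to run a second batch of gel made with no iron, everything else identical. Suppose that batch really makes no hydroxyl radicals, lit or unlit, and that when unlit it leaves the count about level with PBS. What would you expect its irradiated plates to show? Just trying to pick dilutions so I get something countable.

From the bacterium's point of view, irradiation means warming towards 45°C for at most five minutes, followed by an hour of recovery. That is near the upper growth limit of E. coli and induces a heat-shock response, but substantial killing on this timescale generally needs temperatures above about 50–55°C. The light itself is weakly absorbed by the cells. Dispersed graphene oxide sheets shed heat so quickly that their surfaces should be barely warmer than the surrounding gel, so hidden hot spots are unlikely to close that gap.

Warming could also sensitize cells to peroxide, which reacts with their own internal iron. However, 100 µM is a mild challenge, and the unlit result shows that it is tolerated along with the gel. A brief warm spell might add a small loss, but a tenfold fall is unlikely.

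The irradiated iron-free plates should therefore look about like the PBS and unlit plates, perhaps slightly lower. If 10⁴ CFU/mL is the final concentration, spreading 100 µL of a 1:10 dilution should give roughly 100 colonies. Plate that and the undiluted sample, counting any liquid used to recover cells from the gel as part of the dilution.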